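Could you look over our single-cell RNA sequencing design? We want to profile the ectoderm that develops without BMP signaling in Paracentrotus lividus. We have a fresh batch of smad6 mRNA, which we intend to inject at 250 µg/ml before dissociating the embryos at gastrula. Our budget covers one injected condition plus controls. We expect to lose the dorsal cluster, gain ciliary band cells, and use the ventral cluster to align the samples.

Ectoderm clusters arise from signals that cells received before dissociation. Nodal specifies ventral cells and induces BMP2/4, which specifies dorsal cells, while cells responding to neither appear to adopt ciliary band-like identity. Smad6 selectively blocks BMP below roughly 180 µg/ml, but beyond roughly 220 µg/ml it shuts down Nodal targets too. At your proposed concentration, the ventral cluster will probably vanish into an ectoderm-wide onecut/hnf6 population.

Settle the dose before making libraries, since these boundaries are qualitative and can move with mRNA quality and injection volume.

1. Inject your new batch at, for example, 100, 150, 200 and 250 µg/ml, keeping the volume constant.
2. Examine chordin in intact swimming blastulae by in situ hybridization. This direct Nodal target is the deciding readout.
3. Stain siblings for msx and, at gastrula, onecut/hnf6. Absence of msx cannot by itself identify the blocked pathway.
4. Sequence a condition that keeps chordin, lacks msx and expands onecut/hnf6 only dorsally.

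Fix some siblings from the sequencing injection too, so you can confirm that chordin persisted before attributing cluster changes to BMP.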